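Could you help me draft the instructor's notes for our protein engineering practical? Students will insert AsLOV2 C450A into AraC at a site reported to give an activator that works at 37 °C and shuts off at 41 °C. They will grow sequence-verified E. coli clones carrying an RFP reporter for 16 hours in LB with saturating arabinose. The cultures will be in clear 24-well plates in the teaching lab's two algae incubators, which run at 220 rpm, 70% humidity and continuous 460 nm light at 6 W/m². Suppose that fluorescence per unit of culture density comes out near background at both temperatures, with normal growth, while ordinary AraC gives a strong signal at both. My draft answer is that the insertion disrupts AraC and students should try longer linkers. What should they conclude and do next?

The strong signal from ordinary AraC shows that the arabinose, reporter and RFP maturation are adequate at both temperatures, and argues against serious RFP bleaching. Normal growth makes general toxicity unlikely, and sequencing excludes a cloning error. The fault is therefore specific to the fusion, but disruption by the insertion sits awkwardly with a site already reported to work, assuming your junctions match.

What else would affect only the fusion? It carries a flavin that absorbs strongly at 460 nm, and your incubators shine that light through clear plates for 16 hours. C450A is usually treated as light-insensitive because it cannot form the normal cysteine adduct. However, its flavin still absorbs light and can be reduced to a semiquinone that mimics the lit state, or generate reactive oxygen that damages the surrounding protein. Even inefficient photochemistry can matter under continuous illumination if it outpaces reoxidation and protein replacement. Either route could turn off an activator already poised to fail a few degrees above 37 °C. Ordinary AraC has no flavin, so it does not control for this.

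Longer linkers would leave that possibility untested, and could weaken the coupling that makes the switch work.

For the notes, I would write: "The fusion is inactive under these conditions, but this does not show that the insertion itself disrupts AraC. Blue light may be inactivating it despite C450A. Repeat with the same clones and ordinary AraC at both temperatures, placing illuminated and foil-shaded plates side by side with equal aeration. Check the actual culture temperature, since lamp heating could also trip the switch. Consider redesign only if the fusion stays off in darkness at a true 37 °C."

I expect darkness to restore expression at 37 °C while 41 °C stays low. I would put that at about 70%, since the effect of this particular light intensity is uncertain.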